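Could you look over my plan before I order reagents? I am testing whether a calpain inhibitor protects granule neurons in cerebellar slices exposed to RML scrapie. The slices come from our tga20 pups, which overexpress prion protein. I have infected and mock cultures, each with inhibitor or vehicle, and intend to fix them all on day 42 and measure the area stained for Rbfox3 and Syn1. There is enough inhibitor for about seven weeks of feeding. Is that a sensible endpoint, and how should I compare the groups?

Yes, keep day 42. An endpoint is too early when it arrives before untreated slices have lost neurons, and that is a real danger in wild-type tissue. There, RML accumulates at about the pace it does in the living mouse, and detectable damage can take some twenty weeks. Your slices overexpress prion protein and degenerate much sooner. Six weeks is the established endpoint for such tissue, so you have no reason to buy months of extra inhibitor.

Spread slices from each pup across the four groups, and change the medium three times a week, keeping the vehicle concentration equal throughout. Fix and stain all groups together. With the labels hidden, take confocal projections of three granule layer fields per slice, apply one threshold per marker, and average the fields.

As in any protection assay, first confirm that infected vehicle slices have less stained area than mock vehicle slices. Then estimate how much the inhibitor narrows that gap, allowing for slices that share a pup. The treated mocks will show whether the inhibitor affects staining by itself.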